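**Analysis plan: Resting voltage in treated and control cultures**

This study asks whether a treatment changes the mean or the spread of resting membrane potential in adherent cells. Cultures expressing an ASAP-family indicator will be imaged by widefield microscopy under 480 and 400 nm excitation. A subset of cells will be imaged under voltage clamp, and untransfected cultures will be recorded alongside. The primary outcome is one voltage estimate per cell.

All ratios will be taken from a narrow plasma membrane band, defined at 480 nm and applied pixel for pixel to both channels.

**Rationale.** Whole-cell averaging is unsuitable even when interiors look empty at 480 nm. Intracellular sensor can fluoresce strongly at 400 nm without responding to surface voltage. For an indicator that dims on depolarization, an excess of about 10% in F400 can bias estimates upward by around 10 mV. The excess varies among cells, threatening both our mean and our spread. Untransfected cultures measure autofluorescence only, while a whole-cell calibration accounts for just the typical excess.

**Pixel selection.** Frames from approximately the first second will be excluded to let photoswitching settle. An analyst will follow each cell's edge, matching the thickness of the visible rim, and then review the band at 400 nm. Portions contacting internal puncta or lacking clear surface localization will be erased.

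**Calculation.** We will define R = (mean F480 − background480)/(mean F400 − background400). Background at 400 nm will receive particular scrutiny because the signal is faint and overlaps autofluorescence. Clamp recordings will share the selection rule, optics and buffered extracellular pH, and will be fitted to R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Voltages will follow from V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Estimates approaching either plateau will be marked unreliable.

**Quality control.** The case for membrane bands rests on qualitative observations of rEstus in HEK293T cells, so we will examine both channels in our own cultures before comparing groups. Calibration curves must agree closely across cells. We will repeat the measurement at several band widths and adopt a thinner band if inward expansion reduces R. Cultures exposed to 1 µM gramicidin should group near 0 mV, and markedly positive outliers will be reviewed for intracellular 400 nm fluorescence.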